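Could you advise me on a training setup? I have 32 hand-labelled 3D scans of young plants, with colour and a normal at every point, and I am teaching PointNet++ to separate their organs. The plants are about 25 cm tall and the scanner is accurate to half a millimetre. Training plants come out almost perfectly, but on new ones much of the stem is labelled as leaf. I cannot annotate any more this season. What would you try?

Add Gaussian coordinate jitter, searching far beyond your scanner's error. Half a millimetre may achieve nothing, whereas noise that wrecks organ shapes can add roughly 15 points of stem F1, probably by preventing memorisation of positions.

Scale plants to unit height and compute normals first. At every training load, perturb each coordinate independently, without clipping. Preserve colours, normals, labels and evaluation clouds. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12, going higher if scores keep rising. Evidence is limited, so choose from your own validation stem F1 plateau, averaged over seeds.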